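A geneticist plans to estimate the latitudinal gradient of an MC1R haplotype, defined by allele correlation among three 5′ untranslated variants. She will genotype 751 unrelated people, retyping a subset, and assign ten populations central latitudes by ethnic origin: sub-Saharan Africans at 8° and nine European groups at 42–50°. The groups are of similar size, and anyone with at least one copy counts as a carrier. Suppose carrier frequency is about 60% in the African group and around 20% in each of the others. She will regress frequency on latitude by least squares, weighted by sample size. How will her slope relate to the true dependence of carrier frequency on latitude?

A least-squares slope depends most on the points farthest from the mean of the predictor. Here nine groups cluster around 46°, while one lies about 38° away. Similar sample sizes make the weights nearly equal, so weighting does nothing to soften that imbalance.

The main risk is that the African sample sets the slope alone. If the European groups are spread fairly evenly over 42–50°, the gap between Africa and Europe supplies roughly 95% of the variation in latitude. The fitted line will therefore pass close to the African point and the European average, falling about 40 percentage points over 38°. The fit will look excellent because a line can always join two clusters.

That single contrast also combines latitude with ancestry, drift, the out-of-Africa bottleneck and other differences in history, which can readily produce a frequency gap this large. The European groups offer a limited check: the fitted slope predicts a fall of about eight points across their range, whereas all sit near 20%. With roughly 75 people per group, however, each frequency has a standard error near five points, so a modest gradient cannot be excluded.

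Her slope will be about −1 percentage point per degree, but it will essentially be the African–European difference divided by the latitude gap, and will not reliably estimate dependence on latitude. Removing the African group will bring it close to zero. She should report the continental contrast and the European slope separately. Estimating a general gradient requires intermediate latitudes, several populations across latitudes within each continent, and adjustment for ancestry.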